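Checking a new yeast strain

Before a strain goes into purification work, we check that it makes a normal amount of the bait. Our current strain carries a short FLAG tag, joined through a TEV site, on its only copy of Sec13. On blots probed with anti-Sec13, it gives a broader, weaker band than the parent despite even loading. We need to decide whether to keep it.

1. Split extracts of both strains before adding SDS, which inactivates TEV.
2. Incubate one half with TEV and the other with buffer. Even small tags can smear bands and make normal amounts look low.
3. Confirm that Sec13 has lost its FLAG signal, since leftover tag could still distort detection.
4. Blot all four conditions with anti-Sec13. The parental pair should match, showing that digestion is harmless.
5. Judge abundance by the loading-normalized ratio of cleaved tagged to cleaved parental signal. Near one indicates normal levels, while a persistent deficit is probably real.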